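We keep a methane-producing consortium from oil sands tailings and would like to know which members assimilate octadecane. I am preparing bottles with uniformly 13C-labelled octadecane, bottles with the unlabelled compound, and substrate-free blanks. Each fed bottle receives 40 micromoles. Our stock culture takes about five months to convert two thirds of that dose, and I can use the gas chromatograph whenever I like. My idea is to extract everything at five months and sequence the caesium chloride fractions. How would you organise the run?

Let the gas chromatograph decide when each treatment ends. Your five months describes growth on ordinary octadecane. On fully labelled hexadecane, methanogenic cultures can fall one or two months behind, far more than a carbon isotope effect of a few percent would suggest. The evidence is limited and octadecane may differ, but a single extraction day risks poorly labelled DNA and communities at different growth stages.

Reserve incubator space for ten months, and measure methane in all bottles every week or two. Calculate conversion as methane in the fed bottle minus methane in the blank, all divided by the theoretical yield. Octadecane gives 13.75 moles per mole, so your dose can yield 550 micromoles, and two thirds is about 367 micromoles above the blank.

Harvest the controls when they reach that amount, and leave the labelled bottles until they reach it too. Take a final reading before extraction. Accept a candidate only if it is enriched in heavy fractions relative to a control of similar conversion. Avoid waiting for the plateau, when cross-feeding spreads the label.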